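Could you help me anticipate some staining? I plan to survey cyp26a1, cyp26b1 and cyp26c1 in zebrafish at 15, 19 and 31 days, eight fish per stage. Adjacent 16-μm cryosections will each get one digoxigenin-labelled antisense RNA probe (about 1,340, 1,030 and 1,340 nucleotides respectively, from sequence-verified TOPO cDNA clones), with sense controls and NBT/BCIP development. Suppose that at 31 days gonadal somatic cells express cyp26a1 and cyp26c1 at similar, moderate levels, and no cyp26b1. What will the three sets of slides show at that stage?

Let's first ask whether the cyp26b1 probe could light up its relatives. These are old paralogues, so we'd expect roughly 55 to 65% nucleotide identity. At about 1 °C of melting temperature lost per percent mismatch, cross-hybrids lose roughly 35 to 45 °C, while ordinary stringent washes sit only about 10 to 25 °C below the perfect duplex's melting point. Those hybrids won't survive.

Could probe run out? Assuming 100 μL at 0.5 μg/mL, we have roughly 70 billion molecules per slide, against perhaps millions to a hundred million targets, so we have ample excess. The cyp26b1 probe carries about a quarter less label, too little to explain a blank, and the other two are matched in length.

Could adjacent sections miss the tissue? Three span 48 μm, while the gonad runs for roughly a millimetre or more, so transverse neighbours sample the same population, though mostly different cells.

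We should therefore see purple-blue staining of broadly similar, moderate strength in gonadal somatic cells on the cyp26a1 and cyp26c1 slides. On the cyp26b1 slides, the gonad should look like the sense control, although other tissues expressing that gene may stain.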